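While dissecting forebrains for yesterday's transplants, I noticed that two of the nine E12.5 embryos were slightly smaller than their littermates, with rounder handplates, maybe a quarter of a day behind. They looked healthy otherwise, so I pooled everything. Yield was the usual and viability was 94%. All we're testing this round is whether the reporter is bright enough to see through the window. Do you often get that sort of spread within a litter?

Yes, that's entirely normal. Littermates at E12.5 commonly differ by up to about half a day, partly because fertilization and implantation aren't synchronous. The handplate also changes quickly at that age, from a rounded paddle to an angular outline with visible digit rays, so even a few hours' lag is noticeable.

Pooling them was reasonable. They looked healthy, your yield and viability were good, and such a small lag in two of nine donors shouldn't affect whether you can see the reporter through the window. I'd carry on with imaging as planned and pool the same way next time.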